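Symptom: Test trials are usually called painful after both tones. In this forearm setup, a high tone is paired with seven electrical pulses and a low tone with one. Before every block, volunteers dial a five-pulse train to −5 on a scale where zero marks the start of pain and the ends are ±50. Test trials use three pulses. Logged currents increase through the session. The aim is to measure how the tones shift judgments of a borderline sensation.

Likely cause: Current that feels mild under a volunteer's own control can hurt when imposed, enough to outweigh both your lower target and your shorter train. Control, predictability and sensitization may all contribute.

Remedy: Try dialing to −10 or testing with two pulses. Neither fix is validated, so pilot with test trials scattered among conditioning trials until roughly half hurt, averaged over tones. Confirm that seven pulses remain painful. Further dialing sessions repeat the same bias, and higher currents do not prove habituation. If ratings rise alongside current, suspect that volunteers are turning it up too far.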